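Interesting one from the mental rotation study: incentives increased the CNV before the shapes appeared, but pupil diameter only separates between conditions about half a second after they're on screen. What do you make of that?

My first reading is that both reflect the same preparation, with the pupil reporting it late. The CNV follows cortical activity almost immediately, whereas dilation takes several hundred milliseconds to start and a second or more to peak. A difference emerging half a second after the shapes could well have been triggered before they appeared.

If their onset was predictable, compare dilation rates, which can separate before diameter does. Fit a line to each person's condition averages from about 700 ms before the shapes to 300 ms after (200 if they could trigger a light reflex). A steeper rise with incentives favours preparation. That window is only a starting point, so check that modest shifts preserve the effect.

If the slopes match, lag is less convincing. Incentives may then boost preparation first and arousal during the rotation itself, which is plausible because the two measures needn't move together.

Also see what the separation is locked to. If the wait varied, align the pupil difference to the cue and then to the shapes. A fixed delay from the cue favours lag, while an incentive effect that follows the shapes and grows with rotation angle favours effort during rotation. Check the response-locked traces too, since faster rewarded responses bring the response-related dilation forward. Use a pre-cue baseline for these, because one taken just before the shapes removes any difference already accumulated.

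If that leaves it open, run a version with a three to four second wait and luminance-matched cues, though people may still prepare just in time. Until then, I'd report both effects without treating their onsets as evidence for two separate stages.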